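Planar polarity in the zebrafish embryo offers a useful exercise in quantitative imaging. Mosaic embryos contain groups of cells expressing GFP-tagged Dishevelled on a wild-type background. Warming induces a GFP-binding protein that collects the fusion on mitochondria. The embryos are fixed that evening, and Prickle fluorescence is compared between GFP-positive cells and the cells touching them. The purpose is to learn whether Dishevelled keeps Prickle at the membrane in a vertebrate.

This design can report no effect even when Prickle has been released. Sudden capture of a tagged scaffold can break up complexes despite the presence of wild-type protein. The partner may then return within an hour, and adjoining cells may lose it too. A late comparison between neighbors conceals the response twice over. Permanent mutants are no safeguard, because they may retain the partner, perhaps by adapting.

The first three steps below matter most.

1. Collect early. Find the shortest tolerated induction that clears the fusion from membranes. Fix one batch as it ends and further batches hourly. Record membrane association and asymmetry as separate outcomes, because one can recover without the other.

2. Map the surroundings. Place a circle of constant size in the cytoplasm of successive cells, avoiding membranes and working away from each edge of the group. Average each direction within each embryo. Only cells beyond the point where the signal settles to baseline qualify as references.

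3. Test whether native protein protects. Compare backgrounds with and without untagged Dishevelled, and try several doses of the fusion. Locate the untagged protein by staining, since normal abundance does not establish normal function.

4. Measure stability by photobleaching. The stable amount equals prebleach intensity multiplied by (1 − normalized recovery plateau). Examine several partners, as they may respond at different times.

5. Exclude other causes. Include unwarmed embryos, warmed embryos without the binder, and embryos expressing the binder without its target. Verify that total partner levels, E-cadherin and the cytoskeleton are unaltered, then confirm the finding by another route, such as protease cleavage.

The evidence for dominance comes from Dishevelled in fly wings with a single endogenous gene copy. Fish have several Dishevelled genes and might buffer better, which the dose series will help reveal. Heating conditions and recovery times must also be established afresh.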